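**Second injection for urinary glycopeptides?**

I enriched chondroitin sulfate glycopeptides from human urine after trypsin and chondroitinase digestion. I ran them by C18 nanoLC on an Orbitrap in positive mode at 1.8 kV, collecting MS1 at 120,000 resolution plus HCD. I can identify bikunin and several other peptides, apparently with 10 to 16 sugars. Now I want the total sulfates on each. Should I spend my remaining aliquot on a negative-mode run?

Keep the aliquot, because your survey scans probably hold the answer. It is natural to expect positive mode to strip sulfates, but the extensive stripping happens during HCD. Under gentle spray, even long protonated glycopeptides can retain about one per GalNAc. Sulfate-free fragments therefore do not imply a damaged precursor.

Use HCD for the peptide identity. Then take the precursor's neutral monoisotopic mass M, remove adducts and other modifications, and solve:

s = (M − peptide − 993.2809 − 379.1115k)/79.9568.

Here k is the number of disaccharides beyond the unsaturated hexasaccharide. You want an integer s, from zero to k + 3, matching within 10 ppm. A fragment at peptide plus 212.0086 Da means one apparent sulfate is really xylose phosphate.

This approach lacks a direct polarity comparison, so use your bikunin as a control, expecting roughly one sulfate per GalNAc near the linker. Also overlay chromatograms one sulfate apart. If lighter species substantially mirror heavier ones, call your counts minimums and rerun with a softer source. Negative-mode fragmentation becomes worthwhile if you later need sulfate positions.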